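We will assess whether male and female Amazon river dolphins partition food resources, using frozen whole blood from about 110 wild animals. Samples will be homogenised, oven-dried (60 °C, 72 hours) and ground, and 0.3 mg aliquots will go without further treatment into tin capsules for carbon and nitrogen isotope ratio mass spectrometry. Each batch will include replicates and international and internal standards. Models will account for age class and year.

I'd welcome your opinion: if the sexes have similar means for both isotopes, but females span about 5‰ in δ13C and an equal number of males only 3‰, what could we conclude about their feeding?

Let's draw two clouds of points with the same centre, the female one stretched along the carbon axis. Carbon mainly tracks the base of the food web, which varies widely among Amazon habitats, while nitrogen mainly tracks trophic level. Blood integrates weeks to months of feeding, so the stretch suggests sustained differences among females.

Now suppose that reading proved wrong despite perfect standards and replicates. Working backwards, we'd reach the untreated blood going into the capsule, because those controls can't tell us whether we burned protein or fat. Lipid is roughly 6 to 7‰ lighter than protein, and pregnancy or lactation could make it more variable in females. To add 2‰ to their range, though, lipid's share of the carbon would have to differ among them by around 30 percentage points. Whole blood solids are overwhelmingly haemoglobin and plasma protein, with lipid only a few percent of dry mass. We'd expect shifts of a few tenths of a per mil at most, so skipping extraction is reasonable. The same runs give us C:N ratios, which should sit near 3.2 to 3.5.

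The other step those controls can't see is our use of a range, which rests on just two animals per sex. Equal sample sizes make the comparison fairer, but a couple of calves or females from an unusual year could supply the extra width. We can see whether the difference persists in the residual spread after accounting for age class and year.

Provided it does, we'd conclude that the sexes feed at similar average trophic levels on overlapping resources, with females collectively using a broader range of carbon sources, plausibly across more habitats or prey types. That supports a difference in niche breadth, with little evidence of sharp partitioning. It doesn't tell us that each female is a generalist, since different females may specialise differently, and similar means needn't imply identical prey.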